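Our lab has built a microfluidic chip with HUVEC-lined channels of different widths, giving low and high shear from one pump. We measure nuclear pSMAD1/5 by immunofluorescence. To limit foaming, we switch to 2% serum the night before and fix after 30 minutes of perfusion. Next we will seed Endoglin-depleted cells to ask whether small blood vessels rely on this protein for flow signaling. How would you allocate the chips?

Give most of them to cells kept continuously in 20% serum, and manage the foam with a bubble trap. The perfusate can decide your answer. BMP9 concentration equals the serum fraction times its level in undiluted serum, so 2% provides roughly 10–300 pg/mL. That straddles ALK1's half-maximal point near 50 pg/mL. With a weak lot, Endoglin's help in capturing ligand could look far more important than it is in blood. At 20%, you have about 100–3,000 pg/mL. Check your lot by seeing whether extra BMP9 still brightens the nuclei.

Divide those chips equally between fixation at 30 minutes and at 24 hours, including control cells, depleted cells and static references in the same medium. The late set matters because depletion can have no visible early effect and then elevate pSMAD1/5 at both shear levels.

Spend the remaining chips on a brief, starved, 0.2% serum comparison. Compare channels of equal width, and infer reliance on Endoglin only from a loss in rich medium. These expectations come from cultured cells, so real microvessels need separate confirmation.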